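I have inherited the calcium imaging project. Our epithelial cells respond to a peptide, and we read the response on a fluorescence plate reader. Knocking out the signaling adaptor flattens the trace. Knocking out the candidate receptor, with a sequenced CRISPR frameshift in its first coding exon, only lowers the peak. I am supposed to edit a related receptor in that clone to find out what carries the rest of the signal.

First I need to establish whether this clone still makes receptor. Sequencing proves the edit, but a downstream start or a skipped exon can yield a shorter protein that works. That alone could produce the remaining peak. Editing the relative now would not settle anything, because a partial defect can be worsened by losing a gene in either the same pathway or a parallel one.

I will blot parental and edited cells grown as they are for the assay, using an antibody that can see products starting beyond the cut. Transcript levels cannot answer this. Unless protein loss is convincing, I will delete the coding region from every copy and verify that the protein is gone. That line will also show me which bands are nonspecific.

Then parental cells, the frameshift, the deletion and the adaptor knockout go on one plate. I will confirm with a second readout and restore the receptor to check rescue. If the deletion flattens the trace, there is no leftover signal to explain. If a peak survives, I will edit the relative in the deletion line.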